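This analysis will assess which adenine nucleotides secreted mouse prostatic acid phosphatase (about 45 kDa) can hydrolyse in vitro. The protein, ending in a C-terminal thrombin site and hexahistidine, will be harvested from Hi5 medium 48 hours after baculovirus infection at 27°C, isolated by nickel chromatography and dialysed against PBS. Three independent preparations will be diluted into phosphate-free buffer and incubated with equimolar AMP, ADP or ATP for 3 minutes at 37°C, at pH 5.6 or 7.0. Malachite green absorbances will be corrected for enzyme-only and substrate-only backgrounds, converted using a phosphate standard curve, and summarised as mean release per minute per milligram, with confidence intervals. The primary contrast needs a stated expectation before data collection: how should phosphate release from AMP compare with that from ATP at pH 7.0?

At pH 7.0, phosphate release from AMP should greatly exceed that from ATP, which should lie near background. Prostatic acid phosphatase is principally a phosphomonoesterase. AMP presents an exposed phosphate monoester, which is cleaved to give adenosine and phosphate, and the enzyme retains useful activity against it at neutral pH. ATP instead presents a highly charged chain of phosphoanhydrides and is a much poorer substrate at this pH. Any hydrolysis of ADP and ATP should be more evident at pH 5.6.

ATP can carry free phosphate and hydrolyses slowly in the acidic malachite green reagent, but the substrate-only blank, read after the same development time, removes that contribution. The enzyme-only blank likewise accounts for phosphate carried over from PBS.

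The contrast will be reported as the AMP rate minus the ATP rate, paired within each preparation. A positive difference with a confidence interval excluding zero will support a preference for AMP at neutral pH. An ATP rate indistinguishable from zero will be reported as no detectable hydrolysis within three minutes.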